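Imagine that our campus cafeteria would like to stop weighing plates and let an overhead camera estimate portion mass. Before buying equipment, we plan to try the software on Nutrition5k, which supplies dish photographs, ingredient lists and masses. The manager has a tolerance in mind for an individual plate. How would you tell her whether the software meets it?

Ordinarily you'd subtract the published masses from the predictions and quote the mean difference ± 1.96 standard deviations. Here, that could make you reject useful software. Fewer than 1% of Nutrition5k's test dishes carry wildly overstated weights, yet because variance squares errors, they widen those limits up to tenfold.

So first look for impossible servings, strange ingredient weights and sums that miss the stated mass. Fix gross errors using the photographs, and recalculate the totals. Show the manager both sets of limits, say how many records changed, and hold the corrected limits against her tolerance.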